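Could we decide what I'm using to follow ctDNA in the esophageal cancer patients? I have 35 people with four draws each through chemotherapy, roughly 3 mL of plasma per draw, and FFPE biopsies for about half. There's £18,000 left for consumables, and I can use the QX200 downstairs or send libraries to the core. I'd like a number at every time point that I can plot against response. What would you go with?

I'd use shallow whole genome sequencing through the core, with ichorCNA, on all 140 samples. Esophageal cancers usually have plenty of copy number change, and this needs no tissue, which you lack for half the patients. At roughly £60 to £90 a sample, expect £8,500 to £12,500, but get a quote.

Extract all 3 mL, make libraries from about 5 ng without fragmentation, and aim for 0.5 to 1×. Prepare each patient's four draws together, include a few healthy plasmas as a reference, and save the remaining DNA.

The catch is the detection limit, nominally 3% tumor fraction. Low samples may read zero despite containing tumor DNA or, in some datasets, level off near 5%. Many responders will fall below the limit, as will many baselines if the disease is localized, and those points must be plotted as unquantifiable. So run ten baselines first, before committing the budget. Measure your own floor alongside them, using healthy plasmas kept out of the reference and a few known low-burden patient samples, since healthy ones alone can understate it.

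If most baselines are clearly above that floor, carry on and spend the remainder on ddPCR for the patients whose low points matter most. That reaches about 0.1% allele fraction with enough DNA, but needs a known mutation, usually in TP53, from the biopsy or a high-fraction baseline. Check it against white cell DNA to exclude clonal hematopoiesis. If ddPCR is negative but ichorCNA is well above your floor, compare copy number profiles across draws, since one locus can miss real tumor DNA.

If most baselines are at or below the floor, switch to a small UMI panel covering TP53 and other recurrent genes, with matched white cells. It's more sensitive and also needs no biopsy, though the money may then cover only three draws each.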